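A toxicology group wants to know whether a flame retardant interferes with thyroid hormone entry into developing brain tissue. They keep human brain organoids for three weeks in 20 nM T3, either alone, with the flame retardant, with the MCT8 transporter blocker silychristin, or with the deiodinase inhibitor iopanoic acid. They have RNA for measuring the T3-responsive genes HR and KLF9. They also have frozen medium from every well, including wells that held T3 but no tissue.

**1. Must HR and KLF9 fall if the chemical blocks MCT8?**

No. After weeks with T3, silychristin can raise these transcripts above T3 alone, and so can iopanoic acid. Requiring a fall could clear a real inhibitor as inactive, while a rise identifies neither mechanism.

**2. Which measurement should decide whether it is active?**

Measure T3 in medium collected at a fixed time, 48–72 hours after a complete change. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). An inhibitor reduces depletion relative to T3 alone. Silychristin should clearly do so, perhaps by half, before the run is accepted. Check size and apoptosis, because a chemical that kills tissue also leaves more T3 behind.

**3. How can the group tell which process is affected?**

Quantify 3,3′-T2 and 3′-T1 by LC-MS/MS and calculate T2 / (T2 + T1). Reduced depletion with a share like that of T3 alone suggests transport inhibition. A share approaching one suggests deiodinase inhibition. These signatures rest on one compound per mechanism, so the group should confirm them in its own reference wells.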